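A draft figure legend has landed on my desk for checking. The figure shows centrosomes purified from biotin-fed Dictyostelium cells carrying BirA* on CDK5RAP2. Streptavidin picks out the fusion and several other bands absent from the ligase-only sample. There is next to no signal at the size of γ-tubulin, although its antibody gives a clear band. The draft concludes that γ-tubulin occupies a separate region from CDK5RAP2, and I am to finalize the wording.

A protein appears in this kind of lane when enough of it sits near the ligase and it can take up the activated biotin. Amount, closeness and acceptance roughly multiply, so poor acceptance can erase the band of a close neighbor. The draft considers only closeness, and γ-tubulin in this organism is a poor acceptor. For now I will write that it is present but barely labeled.

To settle the question in our hands, I will ask for the ligase to be moved onto γ-tubulin. We should confirm centrosomal localization, then align streptavidin and antibody strips from one blot and compare them with the ligase-only background.

I expect strong CDK5RAP2 labeling, a faint fusion and essentially no labeled endogenous γ-tubulin. That combination would support proximity and point to a poor substrate. If the new fusion instead labels itself well, I must consider tag position and abundance too. If neither protein labels the other, the question stays open. The claim about separate regions has to come out of the legend.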